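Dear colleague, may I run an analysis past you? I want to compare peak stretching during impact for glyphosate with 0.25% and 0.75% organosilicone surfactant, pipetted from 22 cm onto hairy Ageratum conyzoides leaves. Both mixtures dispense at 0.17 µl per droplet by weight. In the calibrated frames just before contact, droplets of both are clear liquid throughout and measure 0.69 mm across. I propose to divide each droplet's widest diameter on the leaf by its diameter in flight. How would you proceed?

Divide each droplet's maximum spread diameter by its own pre-impact diameter, just as you propose. This gives the maximum spreading factor, which suits a question about impact.

The ratio can mislead when droplets carry air. With pipetted glyphosate on this weed, bubbles are more common at 0.75% organosilicone than at 0.25%, and they enlarge the diameter you divide by. That is probably why the factor falls over that range in bubble-prone droplets, even though final wetted area rises by roughly a tenth to a third.

Your figures rule this out. A sphere of liquid with volume V has diameter (6V/π)^(1/3), and 0.17 µl, which is 0.17 mm³, gives 0.687 mm. That matches your 0.69 mm for both mixtures, and the images show only liquid inside.

For each video, take the diameter from the last frame before contact, find the frame of widest spread, and calculate the ratio. Report the mean and standard deviation for each mixture, and compare their stretching on that basis.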